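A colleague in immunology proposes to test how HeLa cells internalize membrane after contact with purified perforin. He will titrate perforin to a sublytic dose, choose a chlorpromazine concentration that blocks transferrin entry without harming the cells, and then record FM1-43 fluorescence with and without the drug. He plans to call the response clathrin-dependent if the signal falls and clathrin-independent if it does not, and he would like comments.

The essential addition is a damage measurement in cells receiving perforin and chlorpromazine at once. He should count propidium iodide-positive cells as a fraction of all cells while uptake is under way, and set that beside the fractions for perforin only, drug only and vehicle.

His two preliminary tests each examine one agent, so neither can detect harm caused by the mixture. Such harm occurs with another pore former, pneumolysin, in glia: at higher toxin doses chlorpromazine increases cytotoxicity and leaves uptake uninhibited, even though it inhibits at a low dose. If perforin behaves similarly, his rule could discard the correct pathway.

The transferrin control should stay. Each recording should be divided by its initial intensity and then by the corresponding perforin-free recording, which for the mixture is drug only.

I recommend approval with a revised decision rule. A smaller signal with no change in damage supports clathrin at that dose. An unchanged signal with unchanged damage calls for a second, unrelated clathrin inhibitor. Added damage means lowering the perforin and measuring both uptake and permeabilization again.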